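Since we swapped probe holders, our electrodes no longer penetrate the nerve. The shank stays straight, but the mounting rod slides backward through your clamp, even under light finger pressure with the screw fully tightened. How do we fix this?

The clamp isn't gripping the new rod, so the stage's travel pushes the rod backward instead of driving the electrode into the nerve. Most likely the new rod is thinner than the old one, and the clamp or screw runs out of travel before it grips. Remove the electrode, then check the following:

1. Measure both rods with calipers and try the old one in the clamp. If the old one holds and the new one is thinner, fit a split reducing sleeve or use a clamp sized for the new rod. Jaws that close completely are another sign of this mismatch. Brass shim stock around the rod works for today, but avoid tape, which creeps under load.

2. If both rods slip, or the screw goes tight without pressing on the rod, inspect the screw. It may be bottoming out, binding on damaged threads or missing a pressure pad or washer lost during the swap. Replace the missing part or fit a screw of the right length. A screw that keeps turning indicates stripped threads, and the damaged part needs replacing.

3. If the size and screw are right, clean the rod and jaws with isopropanol. Make sure the full jaw length bears on a straight section, and that any set screw meets the rod's flat, if it has one. Lightly roughening a polished rod also helps.

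If it still slips, fit a shaft collar on the rod against the electrode side of the clamp, so that insertion force pushes the collar into the clamp. Going back to the old holder is the other quick fallback. Don't force the screw with pliers, which can strip it or crush a hollow rod.

Before the next animal, mark the rod at the clamp edge and push it firmly by hand, which far exceeds the insertion force. If the mark stays put, remount the electrode, check its alignment and reset your depth zero.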